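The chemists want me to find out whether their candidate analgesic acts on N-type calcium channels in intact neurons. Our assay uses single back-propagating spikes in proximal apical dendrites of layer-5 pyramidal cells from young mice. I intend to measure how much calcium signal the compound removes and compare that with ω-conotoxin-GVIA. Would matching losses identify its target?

I cannot even expect a loss. Here, N-type block widens the spike and raises calcium, while ML218 plus NNC 55-0396, aimed at T-type channels, shrinks both. Once the spike changes, the calcium difference no longer isolates one channel.

Results are not uniform across labs, so I will measure spike height and width at my imaging spot before and after the candidate, conotoxin and vehicle. A share requires falling calcium, an unchanged spike and selective block. Since this compound's selectivity is unknown, I will report a compound-sensitive fraction and request voltage-clamp tests of its target.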